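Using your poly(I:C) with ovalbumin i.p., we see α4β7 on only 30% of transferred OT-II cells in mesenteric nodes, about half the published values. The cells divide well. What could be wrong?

Good division shows that the antigen arrived, so I would check staining, transfer size and timing first. It doesn't prove the poly(I:C) worked, because OT-II cells also divide to ovalbumin alone.

1. The stain or gate may be undercounting. Titrate DATK32 on PE or APC, compare your buffer with an EDTA-free one containing calcium and magnesium, and omit other α4 or β7 antibodies that might compete. Weak staining of host memory CD4 cells too would point here.
2. You may be transferring fewer cells than the published protocol. With this immunization, large transfers inflate the α4β7+ fraction on day 3, an effect that fades by day 5, so a lower early value can be normal for a small transfer. Compare your dose with the published one on day 3.
3. Your timing or immunization may differ. Expression builds over divisions, then positive cells leave the node. Compare days 2, 3 and 4, plot α4β7 by division, and match the published doses and route, since oral antigen favors gut homing.
4. The adjuvant conditions may differ. Check whether the published protocol used poly(I:C), and which molecular weight form. Prepare a fresh aliquot following the data sheet, including any annealing step; 50 to 100 µg per mouse is typical. Increased dendritic cell CD86 the next day confirms activity.

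I would check cell numbers and test staining first, then compare ovalbumin alone with ovalbumin plus fresh poly(I:C). T cells activated for three to four days with 10 nM retinoic acid make a bright positive control.

If CD86 doesn't rise, send us the lot number. If everything passes and mesenteric donors clearly exceed those in skin-draining nodes, 30% is a workable baseline.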